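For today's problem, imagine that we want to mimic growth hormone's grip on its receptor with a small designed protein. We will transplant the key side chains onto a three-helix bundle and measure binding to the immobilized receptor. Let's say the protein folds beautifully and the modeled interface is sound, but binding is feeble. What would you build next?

Build several variants, one disulfide apiece, all over the bundle, and include a scaffold-only pair tying together the far ends of the helices that carry the motif. Your instinct will be to stay near the binding site, or to say the protein is stable enough already. Yet a remote pair can give over tenfold tighter apparent binding, and beat the close ones, in a protein melting near 70°C. We know that from one pair in one three-helix design, so you can't name your winner beforehand. Purify every monomer, measure its binding, and take the best.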